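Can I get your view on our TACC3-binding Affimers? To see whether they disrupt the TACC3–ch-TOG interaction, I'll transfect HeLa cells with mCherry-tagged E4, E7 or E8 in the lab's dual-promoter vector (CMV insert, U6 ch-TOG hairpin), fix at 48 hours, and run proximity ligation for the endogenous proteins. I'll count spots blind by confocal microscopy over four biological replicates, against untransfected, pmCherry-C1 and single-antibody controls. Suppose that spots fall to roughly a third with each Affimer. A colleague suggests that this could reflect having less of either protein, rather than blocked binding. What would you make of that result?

Let's go through what each component does to these cells, starting with the plasmid. The CMV promoter makes our mCherry-Affimer, but the U6 promoter on the same vector makes a hairpin against ch-TOG. Every Affimer-transfected cell therefore also receives a knockdown of one of the two proteins we are detecting. Neither untransfected cells nor pmCherry-C1 cells carry that hairpin, and the single-antibody controls only measure background.

How much could that matter? Proximity ligation needs both endogenous partners, so losing roughly two thirds of ch-TOG could account for the whole drop. That is quite ordinary for a working hairpin at 48 hours, and we have no rescue construct here. Getting the same drop with three different Affimers also fits a shared backbone effect. Depleting ch-TOG disturbs spindles and delays mitosis too, changing which cells we count.

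Then we have the Affimers themselves. They could destabilise TACC3 or hide its antibody epitope, although nothing here suggests either is large. Transfection reagent and mCherry are covered by the pmCherry-C1 control, while fixation, permeabilisation, coverslips and ligation reagents are shared across samples. None offers as direct an explanation as the hairpin.

So our colleague is probably right, specifically about ch-TOG. We would expect fewer spots even with an inert Affimer in this vector, and the fall to a third cannot show blocked binding, although it does not exclude it. We should move E4, E7 and E8 into a hairpin-free vector such as pmCherry-C1 and compare them with a non-binding Affimer in that same backbone, scoring mCherry-positive cells at the same mitotic stage. We should also check total ch-TOG and TACC3 in transfected cells, including staining with the ligation antibodies. If spots still fall while both proteins remain present and detectable, we have good evidence of disruption.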